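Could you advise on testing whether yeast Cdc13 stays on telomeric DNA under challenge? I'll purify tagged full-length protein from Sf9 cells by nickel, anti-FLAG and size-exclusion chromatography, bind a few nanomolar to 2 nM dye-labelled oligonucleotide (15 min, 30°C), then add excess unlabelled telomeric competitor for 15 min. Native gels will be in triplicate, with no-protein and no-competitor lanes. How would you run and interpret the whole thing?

Sf9 cells can phosphorylate Cdc13, so your protein may carry modifications that a bacterial preparation wouldn't. Could those make it let go? They would have to weaken the DNA-binding domain in much of the preparation, and there's no particular reason to expect that. Cdc13 is normally a phosphoprotein, its best-known regulatory sites lie outside that domain, and tight binding in your no-competitor lane would argue against serious impairment. The same preparation goes into every lane, too. I'd stay with Sf9.

First titrate protein against the 2 nM probe and pick a concentration that shifts roughly 80%. After binding, add competitor across about 5- to 250-fold excess, giving the no-competitor lane the same volume of buffer. Include one reaction with probe and competitor mixed before the protein, which shows what complete redistribution looks like, and one with non-telomeric DNA for specificity. Load promptly onto a cold native gel, then calculate bound over total signal in each lane across your triplicates.

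If the complex persists while the premixed reaction shows little shift, Cdc13 stays put for the 15 minutes, implying a half-life well beyond that. If it drops to the premixed level while the buffer lane holds, Cdc13 leaves its original strand within that window under challenge. An intermediate value means partial exchange, and sampling at about 1, 5, 15 and 60 minutes will give you the rate.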